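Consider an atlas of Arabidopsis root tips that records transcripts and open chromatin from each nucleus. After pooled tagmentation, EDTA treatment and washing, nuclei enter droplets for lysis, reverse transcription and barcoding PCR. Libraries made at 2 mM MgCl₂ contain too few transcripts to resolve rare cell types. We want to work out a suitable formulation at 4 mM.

Suppose tagmentation yields T fragments, P of them in peaks. Droplets add B mostly off-peak fragments, so the in-peak fraction is approximately P/(T + B). Raising magnesium alone improves RNA capture but enlarges B, presumably through Tn5 and adapters surviving cleanup. We therefore retain 4 mM and target those sources before encapsulation: 1 µM final unamplifiable duplex diverts Tn5, and 0.5 µM final 3′-blocked complementary oligonucleotide masks adapters. This model is inferred, so confirm on split root nuclei, equally sequenced, that the fraction nears its 2 mM value while RNA matches unsupplemented 4 mM.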